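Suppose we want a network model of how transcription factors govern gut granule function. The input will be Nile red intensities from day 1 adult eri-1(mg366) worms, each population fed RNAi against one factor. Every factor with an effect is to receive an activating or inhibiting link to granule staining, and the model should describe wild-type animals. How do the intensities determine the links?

Each intensity reflects a knockdown, a strain and a run. Taking L = log(knockdown / same-strain vector) removes baseline brightness, but leaves any strain dependence of the response.

Copying links from eri-1 requires L to keep its sign in N2. Often it does and merely shrinks, but some factors, including elt-2, reverse. We must therefore measure the hits in N2, using four biological replicates.

Opposite signs might still reflect separate runs, so we repeat those clones in both strains simultaneously. Where signs match, negative L means activation and positive L means inhibition. Where healthy animals still conflict, we report both signs and set the link by mutant or rescue.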